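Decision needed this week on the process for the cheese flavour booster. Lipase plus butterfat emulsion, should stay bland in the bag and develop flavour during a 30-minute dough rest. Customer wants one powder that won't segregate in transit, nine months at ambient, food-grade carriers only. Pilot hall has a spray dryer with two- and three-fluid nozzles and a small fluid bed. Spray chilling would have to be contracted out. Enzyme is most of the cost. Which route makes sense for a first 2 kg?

I'd spray dry the butterfat emulsion alone, then spray the lipase onto it in the fluid bed while lightly agglomerating. That fixes the enzyme to the granules so it can't segregate, keeps a carrier wall between it and the fat, and spares your costliest ingredient the dryer's heat and collection losses.

Start with 30% butterfat, 8% sodium caseinate and 62% maltodextrin on a dry basis, with tocopherols in the fat. Homogenise at 40% solids and 55 to 60 °C to about 1 micron, then use the two-fluid nozzle at roughly 170 °C inlet and 80 °C outlet. Make 3 kg to leave some for practice. Measure surface fat before committing enzyme, aiming below about 1% of powder weight, because lipase can attack exposed fat even in quite dry powder.

In the bed, apply a thin maltodextrin seal coat, then the lipase in 10 to 15% maltodextrin. Spray slowly with the product near 30 °C, since butterfat is largely melted by 35 °C. Dry to a water activity around 0.2 and pack in foil under nitrogen. Rehearse with dye in place of enzyme to check coverage, and set the dose beforehand by adding lipase and base powder to real dough. That also confirms the fat releases within 30 minutes.

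The three-fluid nozzle is the better choice if the powder won't fluidise or a single step matters most, but the feeds meet while wet and any lost powder takes enzyme with it. If storage shows early flavour, dry the lipase separately in maltodextrin and agglomerate the two powders for better separation. I wouldn't contract out spray chilling, as a hard fat shell may not release at dough temperature.

Store packs at 25, 30 and 40 °C beside an enzyme-free control, following free fatty acids, smell and activity. Treat 40 °C as an abuse test because the fat melts, and keep the nine-month claim provisional until you have real-time data.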